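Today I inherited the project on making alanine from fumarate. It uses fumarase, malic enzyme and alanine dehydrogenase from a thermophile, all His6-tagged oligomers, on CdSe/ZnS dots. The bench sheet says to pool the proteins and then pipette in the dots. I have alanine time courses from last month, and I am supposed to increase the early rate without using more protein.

These oligomers will cross-link the dots quickly and tightly, so arrival order probably fixes their neighbors. Pooling likely costs me flux, and loading backward should cost more. I will add fumarase to the dots, then malic enzyme, then the dehydrogenase, allowing 10 minutes each. I will also try supplying a third of the dots before each enzyme, with the same spacing, which may help further. Since this does not work in everyone's hands, I will test both against pooled and dot-free triplicates, matching enzyme concentrations and final incubation, and keep the fastest.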